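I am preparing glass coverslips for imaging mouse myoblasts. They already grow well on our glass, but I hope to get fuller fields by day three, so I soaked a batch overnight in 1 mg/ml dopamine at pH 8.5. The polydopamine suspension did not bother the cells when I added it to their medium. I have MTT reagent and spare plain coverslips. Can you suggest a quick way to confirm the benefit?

A single same-day MTT reading is the customary check, but it rewards attachment and misses slower division. Expect coated glass to lead initially, then trail plain glass over 24–72 hours, leaving sparser fields. The slowing depends on contact with the film, so your suspension test cannot exclude it. Compare sparsely seeded coverslips at 6, 24, 48 and 72 hours, and divide blank-corrected signals by DNA-based cell numbers. Look for fewer cells with the same activity each. Evidence across laboratories is inconsistent, so let this pilot decide whether you coat.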